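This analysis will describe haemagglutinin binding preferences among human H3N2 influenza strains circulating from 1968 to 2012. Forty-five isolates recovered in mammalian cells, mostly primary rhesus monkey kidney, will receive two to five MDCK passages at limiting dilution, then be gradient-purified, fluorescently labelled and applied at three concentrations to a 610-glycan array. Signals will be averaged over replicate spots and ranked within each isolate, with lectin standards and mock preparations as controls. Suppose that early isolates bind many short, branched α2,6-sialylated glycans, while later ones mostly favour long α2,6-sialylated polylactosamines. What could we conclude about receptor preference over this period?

If the apparent historical shift proved false despite good controls, the fault would probably lie in the viruses themselves. Lectins show that the printed glycans are accessible, and mock preparations reveal binding by cell material, but neither shows that a cultured virus still resembles the one in the patient.

Culture can select haemagglutinin variants, and limiting dilution can fix one by chance. To create this trend, however, such changes would have to push many independent isolates in directions that track their collection dates. These viruses were recovered in mammalian cells and passaged only a few times, avoiding the strong selection for α2,3 binding imposed by eggs. An occasional unusual isolate is plausible, but an artificial trend across 45 is unlikely.

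Neuraminidase is another candidate, because whole virions carry it alongside haemagglutinin. Later H3N2 viruses can acquire substitutions at residue 151 in MDCK cells that let neuraminidase bind receptors. Both that binding and ordinary neuraminidase cleavage favour α2,3 linkages, so they poorly explain a preference for long over short α2,6 glycans. Sequencing the stocks and adding oseltamivir carboxylate would resolve any suspicious isolates.

Differences in labelling or particle concentration could also make later viruses look like weaker binders. These factors largely scale all signals from an isolate together, however, so ranking within isolates across three concentrations protects the comparison.

The supported conclusion is that human H3N2 viruses retained their α2,6 preference between 1968 and 2012 while the favoured underlying structures changed, from a range including many short, branched glycans towards extended polylactosamines. This is a trend in relative preference, with exceptions among isolates. It could reflect loss of binding to short glycans without any gain on long ones, and it does not establish absolute affinity, the receptors used in the airway or an effect on transmission.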